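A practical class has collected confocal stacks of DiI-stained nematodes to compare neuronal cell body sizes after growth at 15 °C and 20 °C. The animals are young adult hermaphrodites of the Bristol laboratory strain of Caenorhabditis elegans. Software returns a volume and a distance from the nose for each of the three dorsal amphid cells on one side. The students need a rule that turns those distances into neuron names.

A stained row arises because anatomy sets the order of the cells and dye uptake selects which are visible. Rank therefore determines identity whenever the filling set is known. The inference fails if that set changes, as in Pristionchus pacificus, whose similar row is probably ADF, ASK, ADL. These specimens are adults of the reference C. elegans strain, so the visible dorsal set is the known ASK, ADL and ASI. It follows that sorting is sufficient. Assign ASK to the smallest distance, ADL to the next and ASI to the largest.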